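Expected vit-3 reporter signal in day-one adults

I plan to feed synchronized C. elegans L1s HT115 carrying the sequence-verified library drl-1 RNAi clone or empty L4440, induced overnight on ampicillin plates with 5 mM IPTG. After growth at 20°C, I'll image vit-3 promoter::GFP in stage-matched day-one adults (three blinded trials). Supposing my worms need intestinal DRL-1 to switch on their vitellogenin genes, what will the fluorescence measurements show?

Your reporter reads out vit-3 transcription in the intestine, which normally switches on around the transition from L4 to adulthood. The intestine responds very well to feeding RNAi, and starting at L1 gives you a couple of days to deplete DRL-1 before that switch. There is therefore little opportunity for stable GFP to accumulate before the knockdown takes hold.

One thing to consider is whether the double-stranded RNA could silence another gene. Sequence verification confirms the insert's identity but doesn't exclude that. To mislead you, though, the insert would need a substantial stretch of near-identical sequence in a second transcript, and that gene would itself have to affect vitellogenin expression strongly. Ordinary protein similarity between kinases rarely provides enough nucleotide identity, and nothing here suggests such a match. A quick search of the insert against the transcriptome is sensible, but off-target silencing is an unlikely explanation for the result.

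The other consideration is that drl-1 knockdown can make worms smaller and slower to develop. Animals still in L4 would look dim simply because they hadn't yet activated vit-3, but your stage matching deals with that, provided you count from the final moult. Smaller size could lower total fluorescence somewhat, so use background-subtracted mean intestinal intensity at identical, unsaturated exposure settings. Size alone wouldn't mimic a failure to induce this strong promoter.

Under your supposition, you should see markedly lower intestinal GFP in the drl-1 RNAi adults than in the bright L4440 controls, consistently across the three trials. Expect some residual signal and variation between worms, because RNAi is incomplete and gut autofluorescence sets a floor. That reduction would support a requirement for DRL-1 in vit-3 activation, although feeding RNAi in otherwise normal worms wouldn't by itself locate the requirement to the intestine.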